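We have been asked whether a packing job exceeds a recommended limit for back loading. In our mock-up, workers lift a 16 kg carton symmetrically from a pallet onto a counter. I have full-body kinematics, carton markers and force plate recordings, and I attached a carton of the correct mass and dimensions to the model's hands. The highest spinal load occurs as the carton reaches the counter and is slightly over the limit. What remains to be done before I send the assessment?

That peak needs validating before it decides anything. As the carton lands, the counter takes a growing share of its weight, yet your attached carton keeps loading the hands fully. In the opening and closing quarters of handling, this can add up to about 25% to a peak, and placement peaks tend to appear late. Such an error could reverse your verdict.

Start with the vertical pelvis residual, the force the software invents to maintain balance. Its peak should be less than 5% of the peak net external force. A spike at landing undermines your result even when the root-mean-square residual meets its own 5% criterion.

Then repeat the task with six-axis handle sensors and synchronised force plates. Convert the handle forces, moments and application points to the laboratory frame using the carton markers. Delete the modelled carton and drive the whole cycle with those measurements.

Labs have had mixed results, so check the difference yourself instead of discounting the old number. Also confirm that your output matches the limit's quantity, because resultant force is not compression.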